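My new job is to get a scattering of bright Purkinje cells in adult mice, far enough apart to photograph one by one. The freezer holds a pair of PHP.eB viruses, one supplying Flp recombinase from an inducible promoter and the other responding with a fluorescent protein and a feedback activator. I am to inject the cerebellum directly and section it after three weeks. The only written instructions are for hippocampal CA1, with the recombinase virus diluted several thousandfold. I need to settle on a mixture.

Most people would copy the hippocampal dilution, but that might give me hardly any cells. Comparable sparseness in Purkinje cells takes some 30–300 times as much of the recombinase virus, around one part to 30 parts of the fluorescent virus.

I will treat 1:30 as a first estimate and set 1:300 and 1:3,000 beside it. Only the recombinase dose will move. Every mixture gets equal fluorescent virus and equal amounts of an always-on marker in another colour, letting me count labelled cells per infected cell. I will keep whichever gives well-separated trees at three weeks.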